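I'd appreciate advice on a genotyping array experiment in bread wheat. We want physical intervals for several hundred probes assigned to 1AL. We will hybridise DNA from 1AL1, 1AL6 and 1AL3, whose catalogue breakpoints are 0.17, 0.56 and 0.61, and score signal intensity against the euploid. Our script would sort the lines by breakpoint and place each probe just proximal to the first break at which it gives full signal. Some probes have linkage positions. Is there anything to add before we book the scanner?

Change the script so that 1AL6 doesn't define a boundary. That line retains some SSR and ISBP markers from the distal 0.61–1.00 bin. A probe for such sequence could give full signal in 1AL6, and your script would put it in 0.17–0.56 without ever consulting 1AL3.

The effect is known from PCR markers. An array likewise detects sequence regardless of its location, so begin with the same remedy and verify it on your intensities.

1. Add a line lacking 1AL to the run, and check DNA quality in every sample using probes on other chromosomes.

2. Keep only probes that clearly distinguish that line from the euploid. Signal from 1B or 1D can otherwise pass for retention. Use these two controls to set each probe's present and absent levels, leaving intermediate values uncalled.

3. Select about 10 of those probes with linkage positions, most of them spread across the distal bin, and check whether losses nest in breakpoint order. A probe absent from 1AL3 but present in 1AL6 shows that the catalogue order fails in your material. By itself, it doesn't say which stock is at fault. Confirm a few such calls by PCR.

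4. Assign intervals from 1AL1 and 1AL3. Signal in both means centromere to 0.17, signal in 1AL3 alone means 0.17–0.61, and signal in neither means 0.61–1.00. Have the script flag signal in 1AL1 without signal in 1AL3 for review.

5. Compare the bins with linkage positions and Brachypodium gene order. Expect general agreement with synteny, some overlap between bins, and one stretch that looks distal by synteny but bins in 0.17–0.61.

6. Store the 1AL6 calls separately. Don't turn its missing probes into a finer interval, because it is unproven that its losses form one continuous block.

Add the extra control, rewrite the script for three bins, and book the scanner.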